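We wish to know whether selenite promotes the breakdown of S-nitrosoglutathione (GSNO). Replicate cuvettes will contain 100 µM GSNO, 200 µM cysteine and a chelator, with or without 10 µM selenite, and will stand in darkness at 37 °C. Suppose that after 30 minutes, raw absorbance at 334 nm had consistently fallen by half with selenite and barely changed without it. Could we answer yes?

Light can decompose GSNO, but both sets are kept dark. A subtler concern is that a late reading includes everything the reaction has made, and overlapping signals are attributed to the target. In frozen leaves, for example, stray emission from one photosystem inflates the fluorescence assigned to the other.

Selenite and cysteine do generate absorbing products, which can make fully decomposed GSNO appear half intact. To produce a false yes, however, they would have to lower the reading, and they can only raise it. If half the absorbance has gone, at least half the GSNO has gone, while the control has lost very little.

The question asks only whether selenite promotes breakdown, and any interference would mean that its effect is larger still. Run the endpoint comparison as planned and, given that result, conclude that it does.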